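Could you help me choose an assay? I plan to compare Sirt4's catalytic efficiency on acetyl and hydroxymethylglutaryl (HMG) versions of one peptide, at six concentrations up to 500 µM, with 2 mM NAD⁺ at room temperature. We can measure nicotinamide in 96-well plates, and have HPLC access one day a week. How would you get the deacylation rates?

Your plate assay measures overall turnover, while you want one outcome of it. Any aggregate overstates a component when other sources add to it. DNA from freshly cleaned cysts of the gut parasite Eimeria, for example, can contain very little parasite sequence, probably because host and bacterial DNA comes along.

Your extra source is NAD⁺ hydrolysis, and it happens to favour HMG in the ranking. Acetyl peptide gives about one product per nicotinamide. HMG peptide also triggers hydrolysis without deacylation, so only about 40% counts, and its efficiency looks roughly 2.5 times too high. Omitting peptide from a blank omits the trigger too.

That figure is thinly supported, so use your HPLC day to calibrate. Quench starting and final aliquots with an equal volume of 0.5% trifluoroacetic acid and quantify both peptide forms against standards. For each substrate, divide product by blank-corrected nicotinamide. If that fraction holds across times and concentrations, use the plates and multiply each kcat/KM by its own fraction.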